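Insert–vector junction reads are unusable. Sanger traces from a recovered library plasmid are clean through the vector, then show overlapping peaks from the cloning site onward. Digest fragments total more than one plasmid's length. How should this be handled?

You most likely have two different library plasmids in one prep. They share a vector, so the read is clean until their inserts diverge, and together they account for the excess DNA in the digest. This is common after recovery from yeast, where one transformant can carry several plasmids.

Retransform E. coli with about 0.1 to 1 ng of the prep, so that each cell takes up only one molecule. Plate for well-separated colonies, restreak, and miniprep eight to twelve. Digest them beside the original prep with an enzyme that gives several bands. You should see two or more patterns, each a subset of the original. Sequence one of each from both sides of the insert and map the ends to the genome. If one pattern dominates, screen more colonies by PCR to find the rarer plasmid.

If every colony retains the mixed trace and full pattern, consider a single plasmid containing two vector copies with different inserts, which gives the primer two binding sites. Uncut DNA will run unusually large, and an enzyme that cuts the backbone once will give at least two fragments. Whole-plasmid long-read sequencing is the quickest way to resolve this, after which you can subclone the inserts separately. Partial digestion can also inflate the fragment total, but would not explain the traces.

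If new patterns keep appearing from purified colonies, the insert is probably rearranging. Use a recA strain intended for unstable DNA, grow it at 30 °C and harvest before saturation.

Before pursuing any gene, put each purified plasmid back into the original screening strain alongside empty vector. Usually only one confers the phenotype and the other is a passenger, so the most abundant is not necessarily your hit. If none works alone, test the original mixture and go back to the yeast isolate to check that its phenotype depends on a plasmid. Keep the mixed prep until then, as it may hold one you missed.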